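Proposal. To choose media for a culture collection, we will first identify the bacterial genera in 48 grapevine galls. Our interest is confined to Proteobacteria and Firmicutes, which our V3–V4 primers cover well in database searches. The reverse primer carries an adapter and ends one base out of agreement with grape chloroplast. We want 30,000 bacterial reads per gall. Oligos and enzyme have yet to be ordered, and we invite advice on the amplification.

Review. Many readers would object that a selective primer loses groups such as Cyanobacteria, but the phyla you want are covered. What should guide your order is that the selective element sits at the very end of the primer, where copying enzymes do their quality control. Those able to edit treat an unpaired end as damage, remove it and proceed, so greater accuracy can cost you selectivity.

If you buy a high-fidelity mix and ordinary oligos, as most people would, expect the chloroplast mismatch to be cut away. Chloroplast could then take 80–90% of the reads, and you would choose media without seeing the less common genera. The evidence is borrowed from other primers and is not unanimous. Proofreading NEBNext mix is an unexplained exception in galls, which I would not build on.

Your single mismatch can all but eliminate chloroplast without blockers, so specify a combination that preserves it. Either order a phosphorothioate bond between the final two bases and use Q5, KAPA HiFi or Phusion, or use the ordinary primer with non-proofreading Taq. Start with 30 cycles and annealing at 58°C, adjusted for the enzyme. Sequence a few galls with both standard and selective primers to verify that chloroplast nearly disappears. Only after that should you provisionally expect 30–90% bacterial reads, with mitochondria making up most of the remainder, and budget at the 30% end.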